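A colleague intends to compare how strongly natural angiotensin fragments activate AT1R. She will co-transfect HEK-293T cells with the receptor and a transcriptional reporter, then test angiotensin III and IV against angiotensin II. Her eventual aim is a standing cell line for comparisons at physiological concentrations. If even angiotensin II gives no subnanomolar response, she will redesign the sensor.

The plan can identify activating fragments at high doses, but it cannot justify a redesign. Transient co-transfection puts this sensor's angiotensin II EC50 more than a hundredfold above that of a selected, receptor-integrated pool, so silence at physiological doses is expected. She should not depend on adjusting plasmid ratios to recover that sensitivity. She should integrate AT1R using Sleeping Beauty, select for about ten days, and add the reporter transiently. I recommend measuring the pool's full angiotensin II curve first, then comparing the fragments in those cells.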